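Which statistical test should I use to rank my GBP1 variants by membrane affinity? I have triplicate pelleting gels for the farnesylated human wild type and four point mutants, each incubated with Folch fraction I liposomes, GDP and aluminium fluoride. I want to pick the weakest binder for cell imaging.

Remeasure binding on brain polar lipid extract, or Folch with 25% cholesterol, before ranking anything. With plain Folch, wild-type GBP1 mainly forms free discs and stacks that pellet by themselves, so your gels may be ranking polymerisation. Extra anionic lipid does not fix this.

Titrate each donor-labelled variant against acceptor-labelled liposomes, compare the rises in FRET on activation, and confirm coats by electron microscopy. Choose your mutant from those curves. Experience with these extracts varies among labs, so first verify that wild type binds your batch.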